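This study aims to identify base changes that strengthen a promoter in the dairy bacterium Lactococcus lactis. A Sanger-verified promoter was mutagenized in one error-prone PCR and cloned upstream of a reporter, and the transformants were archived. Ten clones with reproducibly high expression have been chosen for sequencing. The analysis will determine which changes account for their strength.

All ten clones come from one reaction whose products were never sampled. A minor template species, invisible during verification, could have overtaken that library, leaving a neutral change in every strong promoter despite differences elsewhere.

We will therefore also sequence four archived transformants, grown under vector selection only and chosen blind to reporter signal. Starting frequencies will be estimated solely from unscreened clones. Changes present in both sets will be classed as probable background, and the remainder prioritized for individual reconstruction. Because four clones cannot establish rarity, enrichment claims will require a larger sample.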